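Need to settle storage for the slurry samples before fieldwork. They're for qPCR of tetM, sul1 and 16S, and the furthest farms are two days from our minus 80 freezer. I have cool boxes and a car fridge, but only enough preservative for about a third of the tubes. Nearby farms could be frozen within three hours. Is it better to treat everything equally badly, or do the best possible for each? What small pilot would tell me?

Treat them alike, keeping everything cold without preservative. Preserving only the distant samples would confound method with location, whereas two days at 0 to 4 °C usually changes these DNA targets little compared with differences between farms.

For the pilot, I'd do the following.

1. Collect slurry from four or five contrasting nearby farms, mix each thoroughly and divide it into extraction-sized aliquots.
2. Freeze triplicates at minus 80 within three hours, and after 48 and 72 hours in your actual car fridge with a temperature logger. The last set covers a delayed return.
3. Extract in randomized order with one kit and a blank, then run all three assays, checking inhibition with a tenfold dilution.
4. Compare log copies per gram and ratios to 16S within each slurry. You need both, because ratios can hide parallel losses.

Set your tolerance beforehand, for example 0.3 log10, or twofold. If the differences and their confidence intervals fall within it, freeze samples on arrival and record the delay. If there is a consistent shift, hold everything chilled for 48 hours. If changes are large or vary between slurries, freeze everything on the farm with dry ice, transported in a vented box outside the passenger space.

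Cool tubes on wet ice immediately, since car fridges chill warm samples slowly, and leave headspace for gas and freezing.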